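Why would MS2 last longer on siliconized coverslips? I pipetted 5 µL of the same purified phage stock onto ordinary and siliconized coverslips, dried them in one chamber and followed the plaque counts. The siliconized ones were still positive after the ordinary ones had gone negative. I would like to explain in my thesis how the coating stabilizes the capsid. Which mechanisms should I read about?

You have not yet shown stabilization. Drops bead on siliconized glass, packing the same dose into less area, and denser deposits stay detectable longer. Measure both footprints from scaled photographs and calculate concentration × volume / wetted area. Then repeat at equal PFU/mm², ideally confining the same dose and volume to equal areas. Otherwise, scale concentration in proportion to footprint and report the unequal doses and drying times. Include a tenfold lower density on both surfaces. Look for a coating mechanism if the gap persists at matched density.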